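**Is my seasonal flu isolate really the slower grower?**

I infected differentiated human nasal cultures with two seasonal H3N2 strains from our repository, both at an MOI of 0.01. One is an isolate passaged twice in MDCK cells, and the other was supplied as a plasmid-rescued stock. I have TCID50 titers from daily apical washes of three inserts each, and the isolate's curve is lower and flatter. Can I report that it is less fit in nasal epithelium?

**Best answer:** Such curves can arise when passaging leaves defective interfering particles in a stock. Titration misses them, and they can suppress growth even at MOI 0.01.

Rerun both strains together at 0.001, 0.01 and 0.1, with three inserts each, naming 0.001 as primary beforehand. A gap at every dose before the plateau supports a strain difference. If the isolate matches at 0.001 and trails only above it, suspect the stock and retest with an independent preparation. Evidence for 0.001 is thin, so let the series verify it for your stocks.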